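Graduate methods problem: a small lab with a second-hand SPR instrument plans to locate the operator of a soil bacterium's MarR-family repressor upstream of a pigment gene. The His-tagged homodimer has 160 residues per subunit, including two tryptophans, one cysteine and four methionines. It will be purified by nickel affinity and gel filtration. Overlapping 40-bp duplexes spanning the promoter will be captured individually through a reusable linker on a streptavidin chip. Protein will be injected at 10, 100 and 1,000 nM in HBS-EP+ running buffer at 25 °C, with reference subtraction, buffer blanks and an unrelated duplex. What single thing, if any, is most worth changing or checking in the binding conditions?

Let's start with what could make us miss the operator. MarR dimers typically recognize an inverted repeat of roughly 20 base pairs, so 40-bp duplexes will do if they overlap generously. Our concentrations span a hundredfold range suitable for most such repressors. Nonspecific binding may appear at 1,000 nM, but the unrelated duplex and lower concentrations will expose it. Mass transport could distort rate constants, but we only want a location.

Now we look at the buffer: HEPES, 150 mM salt, EDTA and surfactant, at pH 7.4. The salt and temperature are reasonable. EDTA would matter for a metal-dependent family member, but most need no metal to bind DNA, and nothing here suggests an exception. It also usefully removes stray nickel. What the buffer lacks is a reducing agent.

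That sends us back to the composition. Tryptophan and methionine oxidize slowly under these mild conditions, but one cysteine per subunit gives us two potentially reactive thiols per dimer. Several MarR proteins, including the OhrR type, use a single cysteine as a redox switch, with oxidation releasing them from DNA. Air exposure during purification and storage, helped by trace metal or peroxides in aged surfactant, could modify that thiol or form disulfides between subunits. Gel filtration would remove larger aggregates, but an oxidized dimer could elute just like an active one. We would then see weak or absent binding across the promoter, and none of our blanks or references would tell us why.

We don't know that this cysteine is exposed or regulatory, so inactivation is only a possibility. Still, it would defeat the whole screen, and prevention is cheap. Streptavidin has no disulfides, and the DNA linker will tolerate mild reduction.

We should therefore add about 1 mM fresh DTT to the running buffer and matched sample buffer, and keep the protein reduced from purification onward, since some oxidation cannot be reversed.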